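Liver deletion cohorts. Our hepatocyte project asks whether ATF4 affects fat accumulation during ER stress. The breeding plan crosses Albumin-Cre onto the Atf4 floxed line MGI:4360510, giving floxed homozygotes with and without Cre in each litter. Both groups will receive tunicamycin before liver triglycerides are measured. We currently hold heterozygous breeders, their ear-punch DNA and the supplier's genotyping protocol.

Treat this allele as null until our stock proves otherwise. Its cassette reportedly disrupts the first splice donor, leaving Cre-negative controls deficient and erasing the contrast. That rests on one colony, and liver protein was not examined.

1. Ask the supplier for comparisons with wild types, since an equivalent check on this stock makes repetition unnecessary.
2. Sequence each insertion junction, including those beside noncoding exons, because genotyping bands do not reveal splice damage.
3. Intercross heterozygotes without Cre. Fewer than the expected 25% homozygous weanlings, small eyes or low weight suggest a germline deficiency.
4. Blot liver from tunicamycin-treated homozygous and wild-type littermates, because ATF4 is scarce without stress. Verify the treatment by Xbp1 splicing.
5. Divide homozygote by wild-type signal after background and loading correction, to estimate retained expression. Blank wild types mean the assay failed.
6. Start the Cre cross if the ratio is near one and the mice are normal, then confirm that Cre removes the protein. Intermediate values require wild-type controls throughout. Near zero, change alleles, because a whole-body null cannot isolate the liver's role.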